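An incision assay is meant to tell us which DNA lesions an enzyme can cut. In standard buffer, the repair enzyme APE1 readily cuts sites missing a base, but hardly touches those carrying a peptide. Lower the magnesium and pH and, for unknown reasons, it slowly cuts those too. So conditions inherited from one substrate can make us underrate its close relative.

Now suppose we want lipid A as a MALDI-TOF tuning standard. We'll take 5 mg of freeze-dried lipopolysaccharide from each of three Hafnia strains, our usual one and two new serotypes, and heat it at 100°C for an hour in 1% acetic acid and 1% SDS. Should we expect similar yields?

Again, related substrates face one inherited recipe, and any that it suits badly will look unproductive. Our acid corresponds to the buffer, and a new serotype could be the awkward lesion. We might discard a rich source whose lipid A simply stayed attached.

Yields may match, but cleavage can fail within a species, possibly through differences in the core sugars. Silver-stain a gel of treated and untreated portions beside the usual strain. If the O-antigen ladder persists, try 2% and then 4% of both acid and SDS, sampling hourly for four hours. Use the mildest treatment that removes it, and confirm that spectrum on an independent preparation hydrolysed in 1 M acetic acid.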